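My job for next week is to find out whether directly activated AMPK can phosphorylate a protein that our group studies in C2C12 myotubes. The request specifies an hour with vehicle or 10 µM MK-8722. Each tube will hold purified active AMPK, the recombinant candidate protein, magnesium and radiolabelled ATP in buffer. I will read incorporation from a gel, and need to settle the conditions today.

I will set up the reactions at 10 µM, as requested. That dose would worry me in living C2C12 cells, where an hour in serum-free medium impairs respiration and could make energy stress pass for direct AMPK activation. There I would start near 1 µM and titrate. These tubes, though, contain purified proteins and the ATP I supply, with no mitochondria to impair.

I just need matched DMSO, a tube without kinase and a tube without substrate. I will prepare those alongside the 10 µM reactions and compare labelling of the candidate band.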